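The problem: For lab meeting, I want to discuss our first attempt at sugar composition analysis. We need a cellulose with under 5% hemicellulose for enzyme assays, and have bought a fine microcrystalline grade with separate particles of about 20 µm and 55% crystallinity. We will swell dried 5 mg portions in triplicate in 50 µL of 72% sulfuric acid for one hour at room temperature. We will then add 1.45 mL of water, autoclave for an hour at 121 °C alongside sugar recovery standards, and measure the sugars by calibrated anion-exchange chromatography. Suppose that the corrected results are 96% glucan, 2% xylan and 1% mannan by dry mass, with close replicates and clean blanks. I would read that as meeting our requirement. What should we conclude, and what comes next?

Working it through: The reading depends on whether sugars released from a solid can be fairly compared with standards that start out dissolved. The main difference is that cellulose must first be penetrated and hydrolysed, and recovery standards cannot reveal a failure at that stage. Crystalline or clumped material could survive swelling at room temperature, leaving some of the sample unmeasured.

The stated facts argue against that here. Separate 20 µm particles of moderate crystallinity should be readily accessible to 72% acid, and the dilution gives roughly the usual 4% acid for autoclaving. More decisively, the results are expressed against dry mass and total 99%, so there is little room for a resistant residue. Even if the missing 1% were all hemicellulose, the total would be 4%. Incomplete cellulose hydrolysis would also tend to exaggerate the hemicellulose share of the recovered sugars.

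A second difference is that xylose degrades faster than glucose in hot acid, which could flatter the purity. The recovery standards correct for this, and their mismatch with polymer-bound sugar should be small. Raising 3% to 5% would require an underestimate of about 40%, which is implausible with that correction applied. Clean blanks and close replicates likewise leave little support for contamination or erratic weighing.

The remaining possibility is that some glucose came from hemicellulose, since hydrolysis erases its origin. From general knowledge, microcrystalline cellulose is usually made from acid-treated wood pulp or cotton, where the residual hemicelluloses are chiefly xylan and glucomannan. Glucomannan containing 1% mannan would contribute only about 0.3 to 0.7% glucose, which keeps the measured total below 4%. Nothing suggests enough xyloglucan or mixed-linkage glucan to change that.

None of these objections survives at a size that threatens the specification. If the results come out as supposed, the material can be accepted with good confidence as cellulose containing about 3 to 4% hemicellulose. The next step is to record that composition against the lot number and start the enzyme assays, with no further characterisation needed.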